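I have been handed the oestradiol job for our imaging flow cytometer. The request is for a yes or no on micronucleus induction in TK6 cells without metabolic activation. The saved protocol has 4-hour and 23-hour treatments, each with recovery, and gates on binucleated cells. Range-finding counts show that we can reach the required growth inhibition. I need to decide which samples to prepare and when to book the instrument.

Collecting more images will not help if exposure ends too soon. Oestradiol can look negative after one day despite adequate toxicity, and recovery cannot stand in for further treatment.

I will keep both saved arms and add 48 hours of exposure with matched controls. After washing, those cells get 23 hours in 4.5 µg/mL cytochalasin B, so I need a booking after hour 71. That duration has only limited support, so I will compare the arms directly. I can answer no only if all three are valid and negative.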